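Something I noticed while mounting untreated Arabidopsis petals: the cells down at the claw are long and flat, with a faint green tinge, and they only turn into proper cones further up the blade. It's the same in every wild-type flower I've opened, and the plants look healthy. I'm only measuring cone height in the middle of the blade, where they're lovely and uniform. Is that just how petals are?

Yes, that's just how Arabidopsis petals are. The claw has long, fairly flat epidermal cells and keeps some chloroplasts, hence the green tinge. In the blade, the plastids lose their chlorophyll and the cells on the inner (adaxial) face form cones, with a gradual transition between the two regions.

The middle of the blade is the usual place to measure, so carry on as you are. Define the spot by relative position, such as the widest part of the blade, just off the midvein, so that it stays comparable if a mutant or treatment changes petal size. Stick to the adaxial face, since the cells underneath are flatter, and use flowers of the same age, because the cones keep developing as the flower opens. Freshly opened flowers at about stage 14 are a convenient standard.

The thing most likely to distort cone height is the coverslip, which flattens the tips quite easily. A strip of double-sided tape on either side makes a good spacer. If you're measuring from confocal stacks, folding the petal across the blade with the adaxial face outwards is a handy alternative, as it puts the cones in profile along the fold and avoids the poorer resolution in z. Whichever mount you use, image it promptly, before the cells lose turgor.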